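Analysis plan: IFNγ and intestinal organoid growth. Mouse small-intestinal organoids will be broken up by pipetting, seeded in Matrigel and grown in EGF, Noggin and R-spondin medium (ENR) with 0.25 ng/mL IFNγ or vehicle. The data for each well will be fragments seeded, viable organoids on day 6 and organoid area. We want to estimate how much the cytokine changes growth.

Day 6 counts arise from two processes: torn fragments must survive, and the survivors must grow. Even 0.25 ng/mL IFNγ reduces establishment when given straight after disruption, although it does not after 90 minutes of recovery. Dosing at seeding would therefore mix early loss into our growth estimate. Normalizing to vehicle cannot remove that loss, because it requires injury and cytokine together.

All wells will accordingly start in cytokine-free ENR for 24 hours and be counted before dosing. Treatment will last four days, with a refresh after two, followed by plain ENR. Five days can deplete Lgr5-positive stem cells, and four is a working limit that has not been proven safe.

We will report establishment as viable organoids divided by fragments seeded, and analyze area separately as the measure of growth.

Because the timing evidence comes from one laboratory, a pilot will include immediate and delayed dosing, each with vehicle. Loss confined to immediate dosing will be classed as injury-dependent. If delayed dosing also causes loss, we will extend recovery or reduce the dose.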